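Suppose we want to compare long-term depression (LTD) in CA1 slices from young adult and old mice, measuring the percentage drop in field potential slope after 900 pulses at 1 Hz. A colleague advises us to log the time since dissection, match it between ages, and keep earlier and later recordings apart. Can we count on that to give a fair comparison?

Yes, matching removes bias from unequal timing, but its answer applies only to the times sampled.

Each slice yields one value at one delay after dissection. Write the expected LTD as Y(t) for young animals and O(t) for old ones. Testing them at times a and b gives

Y(a) − O(b) = [Y(a) − O(a)] + [O(a) − O(b)].

The second bracket is purely a timing effect, and setting b = a eliminates it. The first bracket can still vary with a, so pooling even matched recordings can blend different answers.

That happens in rat CA1 slices kept submerged at 25–28°C. LTD takes hours to appear, and an aged deficit of about half or more at 3–5 hours largely closes by 5–7. Reporting both windows exposes this change.

Those hours aren't established for mice. Log and match train start times, then plot LTD against time for each age, adding early and late slices to cover your range. If both curves are robust and flat, keep your usual recovery period. If either changes, report matched early and late windows separately.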